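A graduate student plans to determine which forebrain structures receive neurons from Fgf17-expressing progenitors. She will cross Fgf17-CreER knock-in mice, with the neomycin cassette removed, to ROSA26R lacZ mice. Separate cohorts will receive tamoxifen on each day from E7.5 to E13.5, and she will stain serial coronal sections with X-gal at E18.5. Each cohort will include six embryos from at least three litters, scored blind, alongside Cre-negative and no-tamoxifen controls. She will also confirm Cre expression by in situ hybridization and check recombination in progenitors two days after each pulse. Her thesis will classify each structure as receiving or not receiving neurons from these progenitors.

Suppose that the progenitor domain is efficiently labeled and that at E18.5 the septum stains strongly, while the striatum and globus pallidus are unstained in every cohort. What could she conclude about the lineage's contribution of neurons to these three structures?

A blue cell at E18.5 has met three conditions: it or an ancestor recombined the reporter, it is still alive, and it still makes enough beta-galactosidase to stain. The student's checks address the first condition well. Efficient progenitor labeling argues against failed induction, daily pulses make a missed window between E7.5 and E13.5 unlikely, and serial sections from several litters guard against chance omissions. Clean controls would also exclude background staining and leaky recombination in the septum.

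Now consider what those progenitors produce. Their descendants can include several kinds of neuron, glia and cells that remain progenitors, and X-gal does not distinguish among them. The septum lies close to the rostral Fgf17 domain, so some of its signal could come from cells that never left the ventricular zone. Staining out in the mantle would make neurons very likely, though color alone would not identify them.

The blank structures are harder, because these descendants need not all remain visible. An early population could reach the striatum or globus pallidus and die before E18.5. Varying the tamoxifen day does not test this, since every cohort is collected at the same age. Alternatively, neurons could be alive there but unstained. Recombination is permanent, but enzyme production depends on the cell, and although ROSA26 is broadly active in embryos, strong staining in progenitors does not guarantee detectable staining in every neuronal type. Results differ between labs on whether this reporter actually misses forebrain neurons. Nor can the septum serve as a positive control for pallidal or striatal neurons. Neither explanation is necessarily more likely than true absence, but all three would give the same slide.

She can therefore conclude confidently that the labeled lineage contributes cells, probably including neurons, to the septum. For the striatum and globus pallidus, she can say only that this reporter detected no descendants at E18.5 from the labeling window tested. Before classifying them as not receiving neurons, she should repeat the informative pulses with a neuronal reporter at another locus, such as a Cre-dependent Tau nuclear lacZ, and collect at an intermediate age as well as at E18.5.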